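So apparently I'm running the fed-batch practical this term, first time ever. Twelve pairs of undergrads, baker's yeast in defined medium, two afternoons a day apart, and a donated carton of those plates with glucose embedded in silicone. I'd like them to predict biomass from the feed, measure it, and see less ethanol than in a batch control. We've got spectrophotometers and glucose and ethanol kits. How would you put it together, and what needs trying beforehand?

I'd have each pair compare triplicate fed wells with batch wells given the same total glucose in an ordinary plate, plus cell-free fed wells to measure release.

1. Prepare an overnight preculture and glucose-free yeast nitrogen base with ammonium sulfate, buffered near pH 6 with 100 mM MES.
2. On afternoon one, students inoculate washed cells at about OD 1 and shake at 30 °C under breathable seals, humidified if possible.
3. They predict biomass as inoculum plus 0.5 g per g glucose. Releasing 5 mg into 1 mL should add about 2.5 g/L, whereas fermentation yields only about 0.1 g per g.
4. On afternoon two, they measure diluted OD, glucose and ethanol, then revise their predictions using measured release.

Rehearse once with the real timings. Measure release in your medium, since it can differ from the datasheet, and use that figure for the predictions and batch glucose. Keep the ammonium sulfate in all cell-free wells, because ammonium can roughly halve measurable release from standard silicone plates. Also calibrate OD against dry weight. Try inocula of OD 0.5, 1 and 2, because too few cells let glucose accumulate and ferment. If fed wells still make ethanol, shake faster.

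Above all, check that the batch still contains ethanol at 24 hours, as yeast consumes it once glucose runs out. If it doesn't, freeze supernatants from both conditions at six to eight hours for the class. Keep rehearsal samples frozen too, to rescue any pair whose cultures fail.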